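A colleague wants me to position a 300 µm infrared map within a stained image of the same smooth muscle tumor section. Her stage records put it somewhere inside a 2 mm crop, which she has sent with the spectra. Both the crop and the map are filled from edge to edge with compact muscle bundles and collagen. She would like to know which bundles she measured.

The standard approach is to cluster both images and maximize mutual information (MI), and its flaw is that tissue lying on glass can count as agreement. On a whole slide, that draws matches toward windows containing margins or holes, and I would need to penalize tissue–background pairings.

Here, though, both images are solid tissue throughout. No candidate window contains glass. The fraction of pixels that are background in exactly one image is always zero, as is the fraction that are background in both, so restricted mutual information would equal ordinary MI. Forcing a background threshold would only mislabel pale collagen.

I'll go ahead normally. I'll match pixel sizes and run k-means with eight spectral and ten color clusters. For each placement lying fully inside the crop, I'll tabulate the joint label frequencies and compute MI = Σ p(x,y)·log[p(x,y)/(p(x)p(y))], trying rotations if needed. The highest score gives my candidate.

Bundles can resemble each other, so I'll inspect the collagen bands in the overlay and see whether different cluster counts return the same spot before sending her the coordinates.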